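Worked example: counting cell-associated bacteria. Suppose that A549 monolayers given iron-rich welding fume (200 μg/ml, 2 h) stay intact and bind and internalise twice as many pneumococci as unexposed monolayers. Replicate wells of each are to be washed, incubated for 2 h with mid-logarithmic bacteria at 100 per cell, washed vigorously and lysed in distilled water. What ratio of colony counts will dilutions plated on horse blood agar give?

Each colony represents a viable bacterium, or chain of bacteria, that remained with the monolayer after washing. Since no antibiotic step is included, both attached and internalised organisms contribute. If the final ratio were misleading despite intact monolayers and equal inocula, the fault would have to lie in something that changes colony yield differently between the two sets of wells.

One candidate is iron from residual fume stimulating multiplication during the infection. Free fume is washed away before the bacteria arrive, although some particles will stay on or inside the cells. To produce a twofold effect by itself, this residue would have to give a whole extra doubling in two hours. Mid-logarithmic pneumococci manage roughly one to three doublings in that time, so growth would need to accelerate substantially. That is unlikely from a washed, poorly soluble residue, particularly as pneumococci have modest iron requirements. Most extra bacteria growing in the medium would also be removed by the vigorous wash.

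The other candidate is unequal recovery, since water lysis can leave clumps and pneumococci autolyse on standing. However, their cell wall protects them during brief exposure to water, and proportional losses shared by both groups cancel in the ratio. Fume would have to cause a large additional loss, which is improbable with thorough mixing, prompt dilution and plating on blood agar.

The expected ratio is therefore about 2:1, fume-exposed to unexposed, reflecting the doubling of attached plus internalised pneumococci.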